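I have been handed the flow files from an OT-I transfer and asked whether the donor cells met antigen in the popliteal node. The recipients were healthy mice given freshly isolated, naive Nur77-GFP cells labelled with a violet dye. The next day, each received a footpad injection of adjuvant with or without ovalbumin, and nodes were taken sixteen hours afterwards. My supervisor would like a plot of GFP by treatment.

Is there any reason to distrust that plot? I would worry if these were cultured effectors recovered after a week in a chronic infection, where GFP can look alike with and without antigen and division is the better guide. These cells, however, were naive and had only sixteen hours of exposure. That is long enough to make GFP and too short to divide. I will gate the donors, take each mouse's median GFP and compare ovalbumin with adjuvant alone. A consistent rise will indicate antigen recognition.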